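A nerve terminal can go on glowing after it has fallen silent. The signal reports contact between two of the three proteins that fuse vesicles, and it survives cleavage of the third, probably because the remaining pair still binds. You would think the terminal ready to release transmitter, and be wrong.

Virologists meet something similar with defective influenza particles that hinder the normal virus. Two batches can look equal by particle count and differ greatly in protection, probably because one contains many particles without the interfering genome segment.

In both, the thing we observe can persist when the ability we care about has gone.

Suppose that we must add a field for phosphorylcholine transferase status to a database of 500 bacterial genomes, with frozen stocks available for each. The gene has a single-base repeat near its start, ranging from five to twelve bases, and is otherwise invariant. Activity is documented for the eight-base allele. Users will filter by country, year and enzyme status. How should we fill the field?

What we can observe is the reading frame, and the ability at stake is transferring phosphorylcholine. Equate them and we risk listing dead enzymes as active, because five and eleven bases remove or add an amino acid.

In-frame need not mean ON. In one such transferase, a single extra glycine eliminates detectable modification, and the cause remains unknown. So keep frame and function in separate columns. Subtract eight from each length. Zero means ON, anything not divisible by three means OFF, and five and eleven are unresolved, or missing if the field must be binary. Fill those entries only after assaying several independent stocks of each length against active and frameshifted controls, with tract length and acceptor confirmed.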